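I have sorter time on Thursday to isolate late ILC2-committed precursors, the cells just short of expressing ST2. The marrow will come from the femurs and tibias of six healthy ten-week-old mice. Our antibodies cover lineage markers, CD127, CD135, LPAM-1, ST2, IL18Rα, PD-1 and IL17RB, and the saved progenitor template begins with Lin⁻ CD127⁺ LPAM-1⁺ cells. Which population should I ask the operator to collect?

Ask for live, single Lin⁻ CD127⁺ CD135⁻ cells, then ST2⁻ IL18Rα⁺, then PD-1⁻ IL17RB⁺. Delete the template's LPAM-1 (α4β7) gate. That integrin declines as cells gain IL17RB, so requiring it would send much of your target to waste. IL18Rα, by contrast, stays on throughout commitment and fades only once ST2 is present, which is why you keep the positive cells. The exact loss from an LPAM-1 gate is unknown. Record the channel and check that your target is dimmer than the uncommitted PD-1⁺ IL17RB⁻ progenitors in the same tube.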